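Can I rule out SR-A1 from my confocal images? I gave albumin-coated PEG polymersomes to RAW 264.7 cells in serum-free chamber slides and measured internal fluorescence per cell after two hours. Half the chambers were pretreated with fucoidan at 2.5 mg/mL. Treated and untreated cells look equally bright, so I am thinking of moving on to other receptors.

First image uncoated polymersomes with and without the same fucoidan dose. In serum-free RAW 264.7 cells, saturating fucoidan can increase uptake of protein-free polymersomes. That boost could cancel a real receptor block and leave your chambers equally bright, whichever instrument reads them.

Run bare and coated particles together, each with fucoidan or vehicle, on washed cells without serum. Keep acquisition settings fixed and subtract the matching cell-only background. For each independent culture, calculate R as median fluorescence with fucoidan divided by that with vehicle. Then test the coating-by-fucoidan interaction on log fluorescence, treating cultures as the replicates.

If bare uptake climbs while coated uptake stays level, blockade may be hidden and SR-A1 remains a candidate. If the two respond alike, you have no evidence of albumin recognition, though you should titrate on both to check that your dose saturates.

The boost is unexplained and known from just one cell line and polymer family, so you need your own measurement of it. Check viability and surface SR-A1, and settle the receptor's identity with knockdown or a blocking antibody.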